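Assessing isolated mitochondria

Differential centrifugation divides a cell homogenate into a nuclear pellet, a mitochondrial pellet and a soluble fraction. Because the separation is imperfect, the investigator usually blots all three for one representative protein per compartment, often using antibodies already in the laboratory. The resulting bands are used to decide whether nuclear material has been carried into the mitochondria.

A marker can reveal carryover only if it does not belong in the fraction being tested. The transcription factors c-Jun and Jun-D fail this requirement in some human cells, including HepG2, where they also occupy mitochondria. Their bands can make a good preparation appear impure. Nuclear material should therefore be traced with a structural protein such as histone H3, and any alternative validated against H3 in the cells concerned.

Remove nuclei at about 720 × g for 7 minutes, then centrifuge the top 70% of the supernatant at 10,000 × g for 12 minutes. Blot equal amounts of each fraction (15–20 µg), retaining the dye front and preferably using a 0.2 µm membrane to capture the small histone.

Provided that nuclear H3 is strong, a mitochondrial fraction passes when a long exposure shows little or no H3, VDAC1 is enriched, and tubulin is weak. A Jun band does not alter that verdict. Distinct H3 calls for another slow spin or milder homogenization. Other organelles, including endoplasmic reticulum, require their own markers.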